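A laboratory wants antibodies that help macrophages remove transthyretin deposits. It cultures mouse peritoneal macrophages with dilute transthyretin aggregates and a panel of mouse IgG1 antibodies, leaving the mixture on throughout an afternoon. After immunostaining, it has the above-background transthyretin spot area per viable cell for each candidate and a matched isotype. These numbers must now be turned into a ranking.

Start from how the signal, S, builds up. In a simple model, material enters at rate u and loses its epitope with rate constant k:

dS/dt = u − kS, so S = (u/k)(1 − exp(−kt)).

S tracks uptake alone only when kt is very small, which cannot be assumed even early. Later it approaches u/k, giving

R = S(candidate)/S(isotype) ≈ (fold change in u)/(fold change in k).

If Fcγ receptor engagement raises degradation more than entry, R falls below 1. If complexes enter but are digested poorly, R can exceed 1. Sorting by brightness can therefore reverse the desired order. Rank by net lowering, 1 − R, calculated within each of three preparations and compared across doses.

Reduced entry or masked detection also lowers R. Use a non-mouse detection antibody against a distant epitope, and check that an effectorless variant restores staining. Test lysosomal inhibition with and without antibody, remembering that it also reduces basal k. Confirm acidic delivery using pHrodo-labelled antibody with and without aggregates. Support comes mainly from tau in one microglial system, so these controls must establish the direction for transthyretin.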